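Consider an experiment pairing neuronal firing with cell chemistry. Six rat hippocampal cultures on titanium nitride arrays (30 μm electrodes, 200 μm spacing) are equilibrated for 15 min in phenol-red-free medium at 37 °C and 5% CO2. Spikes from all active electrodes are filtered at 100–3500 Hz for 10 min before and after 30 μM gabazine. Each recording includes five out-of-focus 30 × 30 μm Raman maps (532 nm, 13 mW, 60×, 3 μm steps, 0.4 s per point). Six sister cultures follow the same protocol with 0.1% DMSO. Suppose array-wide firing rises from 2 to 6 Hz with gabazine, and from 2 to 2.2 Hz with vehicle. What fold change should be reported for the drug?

Raman mapping with milliwatts of green light is most comfortable on robust or weakly absorbing materials, and relies on the sample shedding heat without changing. Living neurons are sensitive, so illumination could alter firing. However, water and phenol-red-free medium barely absorb at 532 nm, and defocusing lowers the intensity reaching cellular pigments. Each map takes roughly 40–50 seconds, giving about four minutes of light per recording, but only 0.4 seconds per position.

The substrate also departs from the usual transparent slide. Titanium nitride absorbs green light, so a direct hit could heat nearby cells or create electrical transients. Yet five maps cover only 0.0045 mm², roughly 0.2% of a typical 2 mm² array, and the beam can reach only about one electrode at a time. The filter removes slow drifts, although sharp transients could pass. Explaining a tripling across the array would require a large, network-wide response.

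The controls argue against such a response. Illumination is the same before and after treatment, and cumulative light, solvent, handling and time together produce only a 10% rise in the sister cultures. A light response peculiar to disinhibited networks is not strictly excluded, but it is unlikely to rival the direct effect of blocking GABA-A receptors throughout the culture.

Gabazine gives 6/2 = 3.0-fold and vehicle gives 2.2/2 = 1.1-fold. The drug effect should be reported as 3.0/1.1, or about 2.7-fold relative to vehicle, with both raw changes stated alongside.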